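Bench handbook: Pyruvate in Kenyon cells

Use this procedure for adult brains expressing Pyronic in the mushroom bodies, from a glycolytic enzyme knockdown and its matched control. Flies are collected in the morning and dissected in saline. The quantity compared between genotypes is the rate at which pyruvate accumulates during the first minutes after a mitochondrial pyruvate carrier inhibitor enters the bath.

Resting comparisons need not wait for live imaging, because they survive brief cold paraformaldehyde fixation. This assay measures an accumulation rate, so use living brains as usual.

1. Record baseline YFP/CFP under perfusion, because each brain needs its own reference.
2. Add the inhibitor and keep recording, since the information lies in the change over time.
3. Divide the background-corrected ratio by its baseline and fit the initial slope. A falling ratio means rising pyruvate.
4. Compare one slope per brain, including vehicle controls to reveal drift.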